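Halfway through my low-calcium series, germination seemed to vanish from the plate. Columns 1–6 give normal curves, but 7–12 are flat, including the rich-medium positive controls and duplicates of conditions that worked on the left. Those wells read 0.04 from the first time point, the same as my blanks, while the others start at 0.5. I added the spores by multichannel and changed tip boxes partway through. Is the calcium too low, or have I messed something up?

It looks as though columns 7 to 12 never got spores. A reading of 0.04 is just buffer and plastic. Spores that failed to germinate would sit at 0.5, and even fully germinated ones would stay well above blank. Low calcium can't explain that, or the flat rich-medium controls.

The tip change is the likeliest culprit. Tips of a different type, or ones that aren't seated firmly, can draw up little or nothing. Otherwise, you may have lost your place while swapping boxes and skipped that half, or the reservoir ran too low, although that usually gives patchy wells instead of a clean boundary.

If you still have the plate, compare liquid levels on the two sides, or measure a well from each with a pipette, and look at a few microliters from column 7 under phase contrast. Low volume and no spores confirms a missed addition. Full volume and no spores suggests you drew from the wrong reservoir. If spores are there, check the reader's well selection and plate layout, then reread with the plate turned 180 degrees. Try the second tip box with water too, watching for uneven filling or drips.

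Columns 1 to 6 should be usable if they include the controls you need, but I'd repeat the whole series on a fresh plate so that the calcium concentrations are compared within one run. Use one type of tip, make about 20% more spore suspension than you need, and mix it just before dispensing, since spores settle in the reservoir. Add the spores last, glancing at the level in the tips each time, and put positive controls on both halves.

Before walking away, check that the first read shows about 0.5 in every spore well. That takes seconds and lets you catch a missed column while you can still fill it and note its later start time.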